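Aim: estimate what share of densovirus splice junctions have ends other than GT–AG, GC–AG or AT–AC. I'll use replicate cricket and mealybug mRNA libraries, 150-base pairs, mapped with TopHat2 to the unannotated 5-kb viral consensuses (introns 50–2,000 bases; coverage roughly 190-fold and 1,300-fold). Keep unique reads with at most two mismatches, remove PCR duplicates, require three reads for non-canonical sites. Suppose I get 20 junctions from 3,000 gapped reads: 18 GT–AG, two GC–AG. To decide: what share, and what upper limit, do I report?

The tempting calculation is zero out of 20, with a one-sided 95% upper limit of about 14%, or 15% by the rule of three. Using 3,000 reads as the denominator would give 0.1%, but those reads repeatedly sample the same junctions. Either calculation assumes that a junction with other ends could have been detected.

That assumption fails here. Without supplied junctions, TopHat2's standard discovery searches for introns bounded by GT–AG, GC–AG or AT–AC, exactly the three classes excluded from the target category. The viral consensuses are unannotated, so nothing provides another route. Reads crossing other junctions would remain unmapped or be forced onto a nearby permitted site, often with mismatches that the filter then removes. The three-read threshold cannot rescue alignments that were never made.

This blindness covers the whole category, regardless of coverage or replication. Such junctions may well be rare, but the pipeline would return zero even if they were common.

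No share or upper limit should therefore be reported from this analysis. The supportable statement is that 20 junctions were found among the searchable motifs, 18 GT–AG and two GC–AG, and that other motifs were not assessed. To estimate them, all reads should be realigned with a motif-independent method, such as BBMap or STAR with non-canonical penalties and filters relaxed. Recovery should be checked with simulated junctions, and candidates screened for template switching and genomic deletions. The share and binomial limit can then be calculated over distinct junctions, using one support threshold for all motifs.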